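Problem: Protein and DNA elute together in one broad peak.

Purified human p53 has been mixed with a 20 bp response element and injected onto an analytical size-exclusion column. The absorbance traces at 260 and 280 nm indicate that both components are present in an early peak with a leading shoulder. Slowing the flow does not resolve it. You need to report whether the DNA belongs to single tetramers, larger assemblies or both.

The telling detail is that the duplex weighs only about 12 kDa, against roughly 200 kDa for a tetramer. Loaded and empty assemblies can overlap on the column, and absorbance averages over everything in the peak.

Separate the assemblies by SDS-PAGE after mild fixation, and detect the DNA directly. Do not assume that detergent will release it all. Glutaraldehyde modifies duplex DNA poorly, but fixed p53 still takes the probe with it through a cold gel.

1. Put one infrared dye on the response element and another on a nonspecific competitor.
2. Check fresh glutaraldehyde across 0.01–0.5%. Expect 0.025% to capture the tetramer, and avoid excess, which distorts mobility.
3. Combine no more than 2.5 µg protein and 250 ng DNA in 50 µl. After 15 minutes at 25°C, fix for 20 minutes.
4. Add SDS sample buffer. Leave out heating unless you have confirmed that the probe stays on afterwards.
5. Use a 4–12% MOPS gel at 4°C and 150 V. Stop when the 50 kDa marker has travelled three-quarters of its length, after roughly 3.5 hours. Free probe may run off.
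6. Record both dye channels, stain the protein and align the images.

Look for dye near 260 kDa and at intervals of 200–250 kDa above it. These bands are DNA-bearing single, double and triple tetramers. Divide the double-tetramer dye signal by the single-tetramer signal. Expect nearly 0.6 for a good site and about a quarter or less for nonspecific DNA, which also labels the single tetramer.

Run protein alone and a binding-defective mutant alongside. Both should form ladders without dye. It is unclear whether the DNA is bonded or merely trapped, and how much is lost, so intensities cannot yield affinities. Check the complexes on native gels, adding electron microscopy if geometry matters.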